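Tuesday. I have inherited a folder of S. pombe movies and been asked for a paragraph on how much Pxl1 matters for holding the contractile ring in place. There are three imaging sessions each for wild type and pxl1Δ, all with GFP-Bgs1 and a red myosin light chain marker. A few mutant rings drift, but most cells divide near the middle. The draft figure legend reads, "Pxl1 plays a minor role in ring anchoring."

I can't keep "minor" with that genotype. GFP-Bgs1 partly rescues sliding and septation in pxl1Δ. Having it in the control doesn't help me, because those rings are centered anyway and only the mutant has room to improve.

I need both strains with untagged Bgs1 too, keeping the red marker. I'll stain all four with Calcofluor White and calculate percent offset as 100 × (L/2 − d)/L, with L the cell length and d the distance from septum to nearer tip. The fraction above 10% in the untagged pair gives my headline effect. The tagged gap minus the untagged gap, with a confidence interval across replicates, gives the bias, and I expect it to be negative. Only one construct underlies that expectation, so ours could differ.

Then I'll film rings every three minutes from spindle appearance with Bgs1 untagged, after checking the red marker against a marker-free mutant.

For today I'll write, "Pxl1 contributes to ring anchoring. The effect was measured in a GFP-Bgs1 background, which can partially suppress pxl1Δ defects, and is probably an underestimate."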